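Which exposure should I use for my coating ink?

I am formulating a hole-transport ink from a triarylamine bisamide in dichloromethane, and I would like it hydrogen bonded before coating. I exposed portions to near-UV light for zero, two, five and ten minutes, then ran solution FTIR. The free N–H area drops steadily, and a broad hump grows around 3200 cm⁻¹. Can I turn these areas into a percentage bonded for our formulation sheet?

For the exposed portions, you can only list a maximum. Light oxidises triarylamines in chlorinated solvents, and the radical cations appear to associate with neutral molecules, changing their spectra too. A few percent of radicals can affect several times that share of the ink, so subtracting the radical percentage will not rescue your number.

Work out α = 1 − A/(cℓε) from the free N–H area A, total concentration c, path length ℓ and integrated molar absorptivity ε of fully dissociated neutral compound. Enter the unexposed value as an estimate and the others as "at most".

Your hump matches oxidised and mixed-valence species, so do not count it as bonded N–H. Look for its sharp partner near 1566 cm⁻¹. If that peak, the 820 nm absorption and the EPR radical content all track your N–H loss, oxidation may explain it.

Choose an exposure for bonding only if the 3290 and 1655 cm⁻¹ bands exceed those of equally aged dark ink and prompt scattering confirms assembly. These assignments rest on very few compounds, so check them against your own time courses.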